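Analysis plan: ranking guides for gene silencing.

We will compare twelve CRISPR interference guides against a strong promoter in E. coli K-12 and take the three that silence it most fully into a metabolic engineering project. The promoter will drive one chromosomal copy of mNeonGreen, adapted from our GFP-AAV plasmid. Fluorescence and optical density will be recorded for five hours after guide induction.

A ranking made with the inherited AAV tag could score every guide as fully effective, because degradation that suits plasmids can erase single-copy fluorescence without any silencing. We will therefore start with ASV. This milder tag suffices for mNeonGreen, which is particularly tag-sensitive and should halve in roughly an hour.

Because experience elsewhere is mixed, ranking will wait for two checks. Uninduced cells must read clearly above nonfluorescent cells. After translation arrest, their background-corrected signal per unit optical density must fall relative to an untagged reporter at the same locus.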